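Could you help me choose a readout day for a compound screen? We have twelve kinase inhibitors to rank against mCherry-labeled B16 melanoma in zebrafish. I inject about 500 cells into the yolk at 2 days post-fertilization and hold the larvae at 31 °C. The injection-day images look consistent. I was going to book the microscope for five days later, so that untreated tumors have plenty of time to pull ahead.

Your ranking depends on controls that are still growing, so establish their curve first. B16 in yolk can approach double its starting burden by day 3, then fall sharply at 5 to 6 days post-fertilization. A day 5 readout could therefore mix drug action with graft loss. Dexamethasone prevents that fall, which suggests host immunity without proving it. Labs get mixed results, and yolk grafts may also stay flat or shrink throughout, so check yours.

1. Inject untreated cells into the yolk and, in sibling larvae, the perivitelline space. Keep both at 31 °C.
2. Image daily, recording larval age and time since injection.
3. Calculate burden B as projected area × mean fluorescence, summed over all tumor sites. Confirm that it scales with known cell numbers, and plot 100 × B(t)/B(0).
4. Choose a site that supports growth. If controls peak, fix that day for the screen, rank compounds on B(peak)/B(0), and report B(final)/B(peak) separately as persistence. Otherwise, rank on B(final)/B(0).

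Book the screen once you have those curves.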